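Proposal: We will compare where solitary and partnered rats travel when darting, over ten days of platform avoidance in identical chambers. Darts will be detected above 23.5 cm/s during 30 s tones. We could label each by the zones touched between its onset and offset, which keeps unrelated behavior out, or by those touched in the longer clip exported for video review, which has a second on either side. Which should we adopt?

Review: The choice turns on whether crossing a threshold marks the true start and end of an action. For anything that ramps up and winds down, it does not, and the excluded margins belong to the same action.

A rat can be clear of the lever before reaching dart speed, so the first option can record a full crossing as platform-only. If the groups hit top speed at different points along the same route, you might conclude that one stays by the platform while the other travels.

Use the longer clip for routes, because the dart alone may show only where the trip was fastest. Label the track from onset minus 1 s to offset plus 1 s as lever, platform, both or neither. Your concern about unrelated behavior is fair, as longer windows inevitably touch more zones. Compare them with equally long non-dart windows matched for rat, cue period and starting zone, and flag overlaps with shocks or other darts. Report both labelings, and see whether a group difference survives extension before describing it as a difference in travel.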